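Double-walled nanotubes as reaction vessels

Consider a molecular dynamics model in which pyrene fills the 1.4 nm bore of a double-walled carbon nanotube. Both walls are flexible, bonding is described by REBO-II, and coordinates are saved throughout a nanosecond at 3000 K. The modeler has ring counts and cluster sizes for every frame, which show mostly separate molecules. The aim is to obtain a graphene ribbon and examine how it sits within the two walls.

Such trajectories arise because hydrogen, held by a 4.53 eV bond, blocks the carbons that would otherwise link. Further heating endangers the host, so it is tempting to loosen hydrogen drastically. Yet a ribbon stays flat because hydrogen terminates its edges. Cutting the bond energy by 1 eV or more is likely to favor cages and the beginnings of another tube.

The useful range is only about 3.7–4.0 eV. To reach it, change β in the C–H attraction, B·exp(−βr), from 1.4344 to about 1.54 Å⁻¹, and retain every hydrogen atom. Repeat the anneal at each 0.01 increment from 1.50 to 1.57, then minimize. These settings come from small single-walled models, so a second wall makes the scan essential.

Judge each product on three measures together, since cages also contain hexagons. A ribbon combines a high hexagon count, a mean atomic distance from its best-fit plane of about 0.6–0.8 Å, and around three bound hydrogens per ten carbons. Unfused, hydrogen-rich pieces call for a larger β, whereas bare, closing edges call for a smaller one.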